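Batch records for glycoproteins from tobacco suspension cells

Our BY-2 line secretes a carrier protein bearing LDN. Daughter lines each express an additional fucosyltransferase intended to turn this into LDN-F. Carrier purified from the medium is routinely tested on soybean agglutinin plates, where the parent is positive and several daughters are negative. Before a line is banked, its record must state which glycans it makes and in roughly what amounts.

1. Treat negative wells as provisional. Antennae without GalNAc escape the lectin just as LDN-F does, so a negative line may make considerable fucosylated terminal GlcNAc.

2. Blot daughters beside the parent with anti-LDN-F. Faint staining suggests side products. Clear staining gives no proportion, because minor motifs can stain well.

3. Release glycans with PNGase A and label with anthranilic acid. Collect negative-mode spectra before and after digestion with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase, which removes unfucosylated antennae.

4. Assign survivors by mass, because both fucosylated products resist digestion. Use m/z ≈ 1030 + 203 × antennary HexNAc residues + 146 × fucoses + 132 × xyloses. With core xylose and fucose, single LDN-F lies at 1860 and fucosylated GlcNAc at 1657.

5. Divide each product's intensity by total glycan intensity after digestion, and record the shares separately. Confirm that the parent's antennae digest completely and that the ranking matches the blot, since leftover antennae distort assignments.

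6. Repeat for every enzyme. Existing evidence is semiquantitative and covers one carrier in Nicotiana benthamiana, so BY-2 cells may behave differently.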